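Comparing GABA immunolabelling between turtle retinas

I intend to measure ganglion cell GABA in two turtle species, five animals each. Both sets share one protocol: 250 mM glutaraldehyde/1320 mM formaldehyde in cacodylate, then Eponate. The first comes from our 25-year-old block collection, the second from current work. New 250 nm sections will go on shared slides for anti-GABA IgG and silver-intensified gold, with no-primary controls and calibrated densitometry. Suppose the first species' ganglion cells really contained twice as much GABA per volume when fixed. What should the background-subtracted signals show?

Glutaraldehyde links GABA covalently to tissue protein during fixation, and the antibody recognises this conjugate. With the same fixative and resin, both species should retain a similar fraction of their GABA. Labelling of epoxy sections occurs essentially at the cut surface, so gold binding follows the density of exposed conjugate, and shared slides give both sets the same antibody exposure and silver development.

Block age deserves a thought, because it coincides exactly with species. To distort the comparison, storage would have to remove the bound GABA or substantially change its accessibility. Here, however, the antigen is a small, chemically stable adduct with no folded structure to lose, immobilised in cross-linked tissue within cured resin. It cannot diffuse away, and new sections expose material from the protected interior of the block. Deterioration of stored cut sections or of tissue left in liquid is a different situation, and there is little reason to expect 25 years in Eponate to erase a twofold difference.

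The no-primary controls supply the background, and your calibration relates optical density to the amount of label. Within its linear range, **the first species' ganglion cells should give about twice the background-subtracted signal of the second's**, with ordinary scatter among the five animals in each group.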